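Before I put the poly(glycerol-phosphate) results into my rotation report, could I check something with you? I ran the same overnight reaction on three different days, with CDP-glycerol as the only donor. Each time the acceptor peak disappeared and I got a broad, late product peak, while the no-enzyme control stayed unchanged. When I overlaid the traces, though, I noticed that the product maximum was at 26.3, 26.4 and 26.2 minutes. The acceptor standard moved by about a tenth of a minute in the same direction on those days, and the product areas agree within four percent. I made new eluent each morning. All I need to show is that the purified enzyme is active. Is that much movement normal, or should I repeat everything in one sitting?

Yes, that much movement is normal, and you don't need to repeat anything. A spread of 0.2 minutes at 26 minutes is under 1%, which is expected with fresh eluent, especially for a broad peak. The acceptor standard moving in the same direction shows that the drift comes from the chromatography.

Acceptor loss, a reproducible product and an unchanged no-enzyme control show that your enzyme is active, and three separate days are stronger evidence than one sitting. In the report, show a representative trace overlaid with its same-day control, and state that the product eluted at 26.3 ± 0.1 minutes in three independent reactions, with areas agreeing within 4%.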